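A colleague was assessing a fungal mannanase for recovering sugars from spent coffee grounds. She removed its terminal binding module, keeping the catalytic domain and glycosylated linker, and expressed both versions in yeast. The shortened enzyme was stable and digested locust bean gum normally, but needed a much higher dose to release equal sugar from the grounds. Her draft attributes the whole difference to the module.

Add a linker-free construct from the same yeast before making that claim. End it several residues after the catalytic domain's final helix, as cutting flush may weaken the fold. A retained glycosylated linker can itself impair performance on biomass despite normal gum activity, exaggerating the module's importance.

Find the molar doses of all three proteins that give matching sugar release. Report bare-domain dose over full-length dose as the combined benefit of module and linker. Results elsewhere are mixed and may not extend to mannanases, so check whether the linker-bearing truncation needs more enzyme than the bare domain.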